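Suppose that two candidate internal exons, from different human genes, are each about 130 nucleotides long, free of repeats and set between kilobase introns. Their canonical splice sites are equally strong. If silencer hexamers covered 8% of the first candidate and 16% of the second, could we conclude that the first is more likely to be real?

These percentages come from different places, and neither has a local reference. When backgrounds vary, a raw value mixes what is special about an object with what is common to its neighbourhood.

Here the neighbourhood is intronic sequence. If the first candidate's flanks were also 8% covered, it would be unremarkable. If the second's were 32% covered, it would stand out sharply, and we would have favoured the wrong one.

We therefore can't conclude much yet. Real exons tend to have fewer silencers than their own flanks, while most pseudo-exons don't. Measure coverage, De, in each candidate without its outer three nucleotides at each end. Measure Di in 100 intronic nucleotides per side, pooled, skipping 20 before the exon and 6 after. Calculate (De − Di) / max(De, Di), and prefer the more negative score. Our supposed flanks would give 0 and −0.5, favouring the second candidate.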